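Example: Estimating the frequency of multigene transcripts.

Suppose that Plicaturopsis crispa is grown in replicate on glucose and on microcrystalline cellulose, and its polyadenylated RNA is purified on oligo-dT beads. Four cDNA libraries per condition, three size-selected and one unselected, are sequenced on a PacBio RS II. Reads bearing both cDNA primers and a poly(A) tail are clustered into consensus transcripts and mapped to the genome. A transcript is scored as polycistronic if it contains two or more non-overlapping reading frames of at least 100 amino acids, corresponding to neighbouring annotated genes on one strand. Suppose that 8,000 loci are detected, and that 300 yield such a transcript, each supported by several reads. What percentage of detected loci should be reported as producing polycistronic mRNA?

The count begins with polyadenylated RNA, so transcripts lacking tails are left behind at the beads. Reverse transcription, amplification and sequencing then favour shorter molecules. Size selection offsets some of this bias, but long, rare multigene transcripts will still be missed more often than ordinary messages. The result therefore describes the loci detected at this depth and probably errs low.

Separate transcripts could also become joined along the way, through template switching, PCR or ligation. Ligated cDNAs usually retain internal primers or poly(A) tracts, which make them recognisable. More decisively, accidental joining draws partners from thousands of genes. Even if a few percent of reads were chimeric, only roughly one in several thousand of those would pair a gene with its immediate downstream neighbour. Producing that same junction in several reads, with continuous alignment across the intergenic region, at 300 loci is implausible. Overlapping neighbouring transcripts or tandem duplicates could assist joining at a few sites, but are unlikely to explain the total. Clustering is also an unlikely source, because the individual full-length reads already span the transcript and are not assembled from fragments.

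At the last step, RNA is converted into a gene count through the annotation. One gene wrongly split into two models could be scored as a pair. Requiring two separate, substantial reading frames removes cases with one continuous coding sequence, although residual frameshifts or retained introns could let some through. Checking the frames against the genome would identify these, and nothing given suggests that they dominate.

The figure to report is 300/8,000, or 3.75% of detected loci, about 3.8%, with loci defined identically in numerator and denominator. This is the frequency of loci yielding polycistronic transcripts under the stated definition. It does not measure their share of mRNA molecules or establish that the downstream frames are translated.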